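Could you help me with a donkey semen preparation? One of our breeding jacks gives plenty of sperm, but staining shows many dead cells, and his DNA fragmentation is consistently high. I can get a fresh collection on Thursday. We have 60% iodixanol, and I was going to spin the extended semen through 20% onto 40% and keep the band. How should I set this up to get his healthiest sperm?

In stallions, dead and DNA-fragmented sperm tend to be denser than intact ones, yet they still float on 40% iodixanol. Your band would probably contain both. The useful dividing line in horses is about 30% (1.163 g/ml), but that rests on little evidence and needs recalibrating for donkeys.

First, spin aliquots over single layers from 20% to 60%. Take as your cushion the lowest concentration at which sperm passage levels off. Then, most importantly, test lighter layers to find boundaries on both sides of the healthy cells.

Use the horse recipe as your template, substituting the boundaries you find. Extend gel-free semen 1:1, then add an equal volume of stock to give 30%. Stack 2 ml each of 40%, semen mixture and 20%, from the bottom up. Spin at 1,000 × g for 20 minutes at room temperature. Lift off the surface band and keep the 20%/30% interface.

On Thursday, count every band and compare its fragmentation, viability, motility and morphology with the unprocessed semen. The lowest band should carry most of the damage.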